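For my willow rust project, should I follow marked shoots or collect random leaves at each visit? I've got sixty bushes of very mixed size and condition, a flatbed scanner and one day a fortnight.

I'd follow marked shoots, scoring the leaves in place, assuming you want to compare how rust develops between bushes. With such mixed plants, revisiting the same shoots reduces sampling noise and avoids stripping the small ones. It also reveals leaf loss. Heavily rusted leaves drop early, so random picking can make a bush seem to recover as it gets worse.

Tag three shoots per bush, chosen by a fixed rule such as the nearest shoot to each of three random compass bearings. On each, tie loose wool just above the youngest fully expanded leaf and follow the five leaves below it. At each visit, record how many remain and give one estimate of the percentage of their undersides covered by pustules, using a reference card. Add a quick whole-bush score to catch rust on newer growth. At five minutes a bush, that is five hours plus walking, so time ten bushes first and drop to two shoots if necessary.

Use the scanner to make the card and check your eye. Collect about thirty leaves spanning the severity range from unmarked shoots on larger bushes, scan the undersides at 600 dpi that day, and measure pustule cover in ImageJ. Repeat this near the peak of the epidemic.

Record each bush's height and condition at the start, as vigour can affect rust. For analysis, treat the bush as the replicate and calculate the area under its disease progress curve, reporting leaf loss alongside it. Never enter a fallen leaf as zero rust.

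Random collection is better if you only need a single comparison at peak infection, or if browsing keeps destroying shoots. In that case, take about ten leaves per bush, spread across heights, and allow extra time for scanning.

Tag a spare shoot on each bush now, and put bright tape at eye level, because small labels vanish in willow by midsummer.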